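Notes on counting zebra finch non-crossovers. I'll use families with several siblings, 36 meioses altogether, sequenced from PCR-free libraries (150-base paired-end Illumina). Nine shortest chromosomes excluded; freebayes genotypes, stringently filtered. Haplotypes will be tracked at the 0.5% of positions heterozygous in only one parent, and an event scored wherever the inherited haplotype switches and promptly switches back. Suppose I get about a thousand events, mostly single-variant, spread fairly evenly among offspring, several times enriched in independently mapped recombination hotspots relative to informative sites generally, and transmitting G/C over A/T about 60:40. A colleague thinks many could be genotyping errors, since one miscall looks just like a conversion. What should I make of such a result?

Let's start with what this method needs. Pedigree detection of conversions, familiar from humans and mice, relies on accurate diploid genotypes, reliable phase and informative sites falling within short tracts. Finches give us dense markers, and siblings give us phase. Their high diversity can complicate mapping, but we have stringent filters, and we have dropped the most troublesome chromosomes.

One miscall can certainly mimic a conversion. With roughly five million informative sites per meiosis and 28 events, an error rate of a few per million surviving the filters would matter. Mostly single-variant events don't help us decide, since short real tracts would look the same with markers about 200 bases apart. The even spread only argues against a few bad samples.

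So we ask what errors would have to imitate. Ordinary miscalls have no reason to concentrate in independently mapped hotspots, and they would dilute the enrichment. Nor should they generally favour G/C, whereas 60:40 is what biased conversion predicts and is far beyond chance with this many events.

Could finch biology produce both patterns artificially? Their hotspots often lie in GC-rich promoters and CpG islands, where sequencing is harder. But PCR-free libraries and filtering reduce that problem, and we would need errors to be both several times commoner there and skewed towards G/C. That is possible for some calls but unlikely for most. As a rough scale check, 28 events among five million sites is about six conversions per million bases per meiosis, a biologically ordinary rate.

We should read the result as predominantly real non-crossovers, with hotspot preference and GC-biased transmission. These signatures don't give us an exact false-positive fraction, so resequencing a subset would refine the rate, but they weigh strongly against errors explaining the result. Our thousand events are only the detectable subset, because many tracts will miss every informative site.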